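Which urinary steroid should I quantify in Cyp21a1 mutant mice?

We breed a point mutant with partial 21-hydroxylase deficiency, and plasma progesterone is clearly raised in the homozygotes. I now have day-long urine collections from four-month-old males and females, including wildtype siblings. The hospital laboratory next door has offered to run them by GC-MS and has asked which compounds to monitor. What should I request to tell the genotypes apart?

Most people would start with pregnanediol or 11-oxo-pregnanediol, reasoning that adult mouse adrenals lack CYP17A1 and should yield the 17-deoxy versions of the clinical markers. Those compounds have not been shown to fail, but monitoring them alone misses the demonstrated marker, because mice add more hydroxyls than human analogy predicts.

Ask for trihydroxylated tetrahydroprogesterone, which rises in mutants of either sex. The three added groups are provisionally placed at carbons 6, 11 and 16.

Have the laboratory scan the full mass range and look for a peak enriched over same-sex siblings, even if their library cannot name it. For the methyloxime-trimethylsilyl derivative, calculation gives a molecular ion of 683 and fragments of 652 and 562. Tetrahydrocortisol gives these too, so check retention index and the remaining spectrum, then pick monitoring ions from what you observe. Without a reference standard, identity is tentative and amounts are approximate.

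Tetrahydrocorticosterone helps only in females, where it falls. Even wildtype males give no detectable signal.

Support comes from a single line and age, so test sex-specific thresholds on fresh genotyped animals and compare with plasma progesterone.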